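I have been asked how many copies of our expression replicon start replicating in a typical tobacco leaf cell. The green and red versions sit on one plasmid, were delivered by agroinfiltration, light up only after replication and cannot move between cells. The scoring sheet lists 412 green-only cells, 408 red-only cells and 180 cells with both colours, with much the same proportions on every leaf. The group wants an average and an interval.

The two single-colour counts are practically identical, at 412 and 408, and that balance holds from leaf to leaf. I look there first because sharing a plasmid only guarantees that the replicons arrive together. When one starts replicating more readily, its single-colour class swells, doubles become scarcer, and a 50:50 calculation gives too few founders. Here the counts show that the colours found equally, so the usual conversion is right.

The double-positive fraction among fluorescent cells is f = 180/1,000 = 0.18. The Poisson mean is therefore λ = 4 artanh(f) = 0.73 founders per cell. That average includes cells with no founder, so I will also give the mean per fluorescent cell, λ/(1 − exp(−λ)), which is about 1.4.

For the interval, I will resample whole leaves and repeat the conversion each time. My report will give both means and a green share of one half. It will note that I assume independent, Poisson-distributed founders and count only lineages that become visible.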